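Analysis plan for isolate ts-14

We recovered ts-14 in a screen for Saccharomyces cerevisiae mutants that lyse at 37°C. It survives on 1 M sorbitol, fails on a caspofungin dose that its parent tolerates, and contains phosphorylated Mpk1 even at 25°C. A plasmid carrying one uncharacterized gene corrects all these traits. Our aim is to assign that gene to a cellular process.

We will provisionally record constitutive cell wall stress. A weak wall could explain these traits, but so could trapped glycerol raising turgor against a fortified wall. The plasmid would complement either defect, so the assignment will rest on three tests.

1. We will suspend washed log-phase mutant and parent cells in water at an A600 near 0.7, add Zymolyase 20T to 150 µg/ml, and plot A600(t)/A600(0). Enzyme-free samples will reveal lysis caused by water alone.
2. We will assay intracellular glycerol in unstressed cultures, normalized to density, with fps1Δ as a positive control.
3. We will block glycerol synthesis in ts-14 by deleting both GPD1 and GPD2, since one deletion may not suffice, and rescore lysis, Mpk1 phosphorylation and caspofungin sensitivity.

Fast digestion, normal glycerol and no suppression will support wall biogenesis. Slow digestion, high glycerol and suppression will support glycerol homeostasis. Mixed results will leave the gene unassigned. In particular, slow digestion alone will not decide the matter, because true wall mutants can become resistant through remodeling.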